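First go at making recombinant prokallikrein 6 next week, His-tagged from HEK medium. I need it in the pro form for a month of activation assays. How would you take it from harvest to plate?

Purify it cold within a day and freeze single-use aliquots, because traces of protease can activate it. Harvest serum-free medium at three to four days, while viability is high. Spin, filter and adjust to pH 7.5 to 8.

Capture on a medium-tolerant nickel resin, or buffer-exchange first for ordinary Ni-NTA. Wash with 20 mM imidazole in 500 mM NaCl and elute with 250 to 500 mM. Promptly gel-filter into 20 mM MES, 150 mM NaCl, pH 6, to slow proteolysis, then snap-freeze for storage at −80 °C. Assay straight after thawing and discard leftovers, since slow activation may continue even at 4 °C.

Check one aliquot by deglycosylated intact mass, since gels barely show propeptide loss. Start assays at 50 nM, pH 7.5, with 0.01% Tween 20 and 100 µM fluorogenic substrate. Include zymogen-only, activator-only and fully activated controls on every plate, and check that the zymogen-only rate stays flat over the month.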